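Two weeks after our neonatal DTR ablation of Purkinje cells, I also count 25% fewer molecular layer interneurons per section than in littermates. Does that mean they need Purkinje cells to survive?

Not yet. They may depend on Purkinje cells, but after a neonatal ablation my first bet is that fewer were made. Their progenitors are still dividing in the prospective white matter during the first two postnatal weeks, supported by Purkinje-derived Sonic hedgehog.

First check what the count means. Purkinje loss also reduces granule cell production and shrinks the cerebellum, so you could have 25% fewer interneurons per section at normal or increased density. Measure molecular layer area and length in matched lobules, and ideally estimate totals stereologically. If you counted parvalbumin cells, delayed maturation could also hide some. Add Pax2 to catch immature cells, including any stalled in the white matter, and calbindin to exclude Purkinje cells.

To separate production from survival, collect pups about two, five and nine days after toxin, two hours after an EdU pulse of around 25 mg/kg. Start with four or five per group and age, including injected DTR-negative littermates. Fewer EdU-positive white matter progenitors, followed by fewer Pax2 cells, suggests reduced production. Excess cleaved caspase-3 or TUNEL in interneurons supports death, especially if a cohort labeled before ablation subsequently declines faster than in controls.

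If they are dying, check for DTR or Cre reporter expression at the dosing age, because some Pcp2-Cre lines also recombine in these interneurons. Even faint labeling then makes direct killing possible, whatever the reporter shows at two weeks. Ablating after about P21, when production has finished, tests the survival requirement more directly.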